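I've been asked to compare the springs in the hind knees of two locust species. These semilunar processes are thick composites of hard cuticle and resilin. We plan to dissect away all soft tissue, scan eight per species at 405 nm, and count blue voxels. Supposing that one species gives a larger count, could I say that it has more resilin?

Glowing muscle is the obvious worry, but none will be left. What bothers me is that I'd be assigning all the light in one band to one ingredient of a mixture. Any other optically active ingredient enters that reading too, and needn't be equal between samples. Bacteria can lighten a brown wood extract as they grow, so an optical density reading blends lost colour with gained cells and understates growth.

My second ingredient is chitinous cuticle, which would push the count upward. A species with more cuticle could seem richer in resilin. For locusts this is a suspicion, but in froghopper and planthopper arches, blue confocal autofluorescence fails to separate the two.

I'll pilot the method used there: 0.01 mg/ml Acridine Orange overnight, with resilin imaged at 488 nm (collecting 520–580 nm) and cuticle at 405 nm (410–465 nm). The dye isn't chemically specific, so before comparing species I'll check that its pattern matches wide-field ultraviolet photographs taken before staining.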